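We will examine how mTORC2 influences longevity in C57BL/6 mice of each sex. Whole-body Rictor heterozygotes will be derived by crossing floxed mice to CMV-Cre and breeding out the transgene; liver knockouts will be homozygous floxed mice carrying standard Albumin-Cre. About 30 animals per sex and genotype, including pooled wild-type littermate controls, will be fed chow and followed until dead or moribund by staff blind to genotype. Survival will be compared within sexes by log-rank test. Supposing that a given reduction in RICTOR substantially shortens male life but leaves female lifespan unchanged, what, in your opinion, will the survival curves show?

The straightforward expectation is that RICTOR-deficient males will die earlier than control males, while the female curves will overlap.

That comparison would mislead if the manipulations removed much more RICTOR in males, leaving females apparently protected simply because they were less depleted. There is little room for that here. Rictor is autosomal, and the heterozygotes inherit one deleted allele in every cell regardless of sex. With CMV-Cre bred out, their deletion no longer depends on Cre activity. Standard Albumin-Cre recombines in nearly all hepatocytes of both sexes by early adulthood and needs no inducer whose dose or metabolism could differ. Small differences in residual protein are possible, but are unlikely to separate a substantial loss of lifespan from no effect.

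The expected reading therefore holds. For each manipulation that delivers the supposed reduction in the relevant tissue, the male curve will fall earlier than that of male controls, with a clearly lower median survival. About 30 animals per group should give a significant log-rank result for a shortening of roughly 20% or more. The corresponding female curve will run close to that of female controls, crossing it here and there by chance. If male liver knockouts show the shortening as well as male heterozygotes, loss of hepatic RICTOR is sufficient to cause it. A sex-by-genotype term in a survival model will provide the formal test of this male-specific effect.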